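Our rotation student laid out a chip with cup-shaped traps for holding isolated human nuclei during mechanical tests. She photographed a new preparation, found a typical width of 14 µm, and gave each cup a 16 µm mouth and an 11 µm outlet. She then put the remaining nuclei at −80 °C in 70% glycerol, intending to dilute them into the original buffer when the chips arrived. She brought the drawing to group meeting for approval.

The outlets may let her stock slip through. Shrinkage from this storage can outlast dilution, leaving about 0.74 of the fresh width and 0.67 of the height. That predicts nuclei just over 10 µm wide. Because these are weakly supported estimates for adhered nuclei, and suspended ones may be rounder, she should thaw a tube now. After dilution and her expected loading delay, she should measure width and height for at least 20 nuclei, compare the widths with her photographs, and redraw the outlets comfortably below the smaller thawed widths.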